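Plot useful output against how hard you drive a process, and you will often get a hill. Take peptides that form fibres which light can then polymerise. Removing their charge encourages assembly, yet can reduce polymerisation, probably because the molecules no longer sit in the orientation that the reaction requires.

Or take miniature blood vessels, made tumour-like with medium in which cancer cells have grown. A modest share works. A large share deforms them until flow is unreliable, probably from excessive stimulation. These systems have no known mechanism in common, but in each you recover by easing off.

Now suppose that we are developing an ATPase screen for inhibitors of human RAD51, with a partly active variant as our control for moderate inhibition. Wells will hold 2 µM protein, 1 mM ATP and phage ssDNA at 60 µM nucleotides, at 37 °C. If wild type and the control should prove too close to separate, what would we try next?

Notice that one input is already high, and we have never looked below it. From the far side of a hill, going onward only takes you lower. DNA is our charge removal, or our cancer medium, and we have 30 nucleotides for each protomer. Wild type will be running below its best, so we might abandon a sound control or a workable screen.

The analogies can't locate the summit. It is a particular fact about human RAD51 that activity tops out near three nucleotides per protomer, and that the unexplained decline afterwards can close a nearly twofold gap between proteins. So cut the DNA tenfold, to 6 µM. Then map both proteins at ratios of 0, 1, 2, 3, 4, 6, 10 and 30. If the control's summit lies further right, suspect its binding or assembly. Set the screen at wild type's summit, where the gap should reopen.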